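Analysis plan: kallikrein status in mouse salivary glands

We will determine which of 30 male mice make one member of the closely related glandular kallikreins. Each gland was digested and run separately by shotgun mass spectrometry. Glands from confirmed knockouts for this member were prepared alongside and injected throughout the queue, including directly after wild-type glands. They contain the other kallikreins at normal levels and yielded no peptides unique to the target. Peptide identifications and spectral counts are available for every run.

The usual rule calls a protein present on two unique peptides, which can overcall a family member when samples lacking its gene also yield such peptides. That background would require comparing coverage of the distinguishable sequence together with peptide abundance.

Here, however, the knockouts yielded none, despite containing the relatives and following positive injections. The runs were also separate, so no signal could pass between multiplexed channels. We will therefore apply the two-peptide rule as usual, leave single-peptide samples unresolved, and report samples with none as not detected.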